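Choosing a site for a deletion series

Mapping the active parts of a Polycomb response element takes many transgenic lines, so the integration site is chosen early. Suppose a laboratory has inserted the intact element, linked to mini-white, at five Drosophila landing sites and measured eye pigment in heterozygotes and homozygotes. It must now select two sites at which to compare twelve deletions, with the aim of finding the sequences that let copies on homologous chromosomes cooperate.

Deletions are informative where the intact element shows strong pairing-sensitive silencing, and raw pigment ratios can misrank such sites. Mini-white alone roughly doubles its pigment in homozygotes at some positions but rises much further at others, where a mere doubling would reflect substantial silencing.

Therefore, measure the element-free reporter at every candidate site, matching age and sex. Calculate heterozygote pigment over homozygote pigment for each line, then divide the element's ratio by the empty reporter's ratio from that site. Select the two sites whose scores most convincingly exceed 1, considering uncertainty in all four measurements.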